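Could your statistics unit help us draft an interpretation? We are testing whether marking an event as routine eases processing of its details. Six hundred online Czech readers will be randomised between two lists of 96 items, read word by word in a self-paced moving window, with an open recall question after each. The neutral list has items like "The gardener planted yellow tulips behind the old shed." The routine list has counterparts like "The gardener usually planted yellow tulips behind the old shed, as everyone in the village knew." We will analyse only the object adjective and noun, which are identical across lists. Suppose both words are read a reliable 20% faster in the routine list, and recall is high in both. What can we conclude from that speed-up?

Start with what a reader has seen on reaching "yellow tulips". In one list it is "The gardener planted", and in the other "The gardener usually planted". The closing clause is still masked, so its meaning cannot yet help on that trial. The target words are identical, which disposes of length and frequency, and randomising six hundred people makes a large chance difference in baseline speed unlikely.

Now consider the size of the effect. If a word takes about 400 milliseconds, 20% is 80 milliseconds on each word. That is a lot to gain from an adverb that hardly makes tulips more predictable. Coming one word later in the sentence might save several milliseconds, while spillover from the adverb might cost a few. Neither seems big enough.

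What else could move reading times that much? These readers are preparing for open recall, and they control the pace. Pausing to memorise can add a hundred milliseconds or more per word, so a change in pacing strategy is easily large enough. In your English examples, one group gets nine words per sentence and the other sixteen. Over 96 items, that means nearly seven hundred extra key presses, much of it on apparently predictable padding. I would expect those readers to settle into a quicker rhythm, which would carry over to every word, including the targets. Longer sentences could instead encourage more careful memorising, but your design cannot tell which happened, because each person sees only one kind.

High recall does not settle this. A reader can speed up considerably and still remember the tulips a moment later. Nor does randomisation help, since the difference in pace would be produced by the lists themselves.

I would therefore write that the object words were read faster in the routine list, but that this cannot be attributed to routine marking, which is confounded with sentence length across the whole session. Make one check, on the opening subject, before "usually" appears: a similar advantage there, growing over trials, would point to general pacing. I am confident about the confound, and moderately confident that pacing would explain much of the speed-up.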